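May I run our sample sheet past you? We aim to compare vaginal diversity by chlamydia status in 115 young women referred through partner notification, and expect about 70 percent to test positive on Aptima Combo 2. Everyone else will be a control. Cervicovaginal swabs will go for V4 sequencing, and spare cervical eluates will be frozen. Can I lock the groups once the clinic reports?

With 70 percent positive, your negatives deserve a second look. In this population, V4 reads can expose Chlamydia trachomatis DNA that Aptima missed. Only a few confirmed women underpin that finding, but writing the reads off as cross-talk is unsafe.

Classify with RDP trainset 18 and identify every control with chlamydial reads. Extract her frozen eluate, which sequencing cross-talk cannot touch, and run triplicate chlamydial 16S rDNA qPCR. Transfer those who confirm to the positive group, annotate the remainder as discordant negatives, and then lock the sheet.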